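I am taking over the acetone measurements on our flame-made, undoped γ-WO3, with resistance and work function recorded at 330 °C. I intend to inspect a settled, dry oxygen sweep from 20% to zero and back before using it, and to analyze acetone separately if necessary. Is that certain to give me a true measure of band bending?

No, it isn't. On this oxide, oxygen produces a non-monotonic R–φ curve with no meaningful calibration slope, whereas acetone in dry air produces a log-linear one. Yet an affinity or bulk Fermi shift proportional to band bending would leave the acetone line just as straight. My plan still avoids an arbitrary calibration, so I'm keeping it. If oxygen doubles back, I'll skip its fit, confirm that acetone at fixed oxygen is log-linear well beyond the noise, fit ln(R/R_air) = Δφ/(mkT) from dry-air baselines, and call m apparent.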